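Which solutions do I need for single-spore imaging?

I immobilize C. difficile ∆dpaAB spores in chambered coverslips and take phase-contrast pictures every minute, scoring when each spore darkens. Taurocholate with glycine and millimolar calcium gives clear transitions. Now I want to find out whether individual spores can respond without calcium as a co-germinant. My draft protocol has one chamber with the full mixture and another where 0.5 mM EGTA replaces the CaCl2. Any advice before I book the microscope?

That pair of movies would probably persuade you that every spore needs a calcium signal, even if none does. EGTA inhibits germination at only 2–10 µM, apparently by removing a trace of calcium needed for the process itself. Co-germinant activity takes much more, from a few tenths of a millimolar upward. Your second chamber eliminates both, and watching spores individually cannot tell you which loss stopped them.

Plan two sessions instead.

In the first, image your mutant in 0.2% taurocholate and 50 mM glycine made in regular buffer that has seen neither chelator nor resin. This "no added calcium" chamber is the decisive one. Put millimolar CaCl2 in its partner. Stay with ∆dpaAB, since a germinating wild-type spore supplies calcium to those around it. Add a chamber of nongerminating ∆cspC spores to reveal changes caused by focus drift, and another with 1% taurocholate and 10 mM glycine as a stronger trigger. Record for at least an hour and plot the cumulative fraction darkened. The unsupplemented response may be incomplete, but transitions clearly above the ∆cspC baseline show that spores can do without the signal.

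In the second session, examine the trace requirement. Set up separate unsupplemented chambers spanning zero to 50 µM EGTA, with most between 2 and 10 µM. Identify the lowest concentration at which few spores change. It may be around 5 µM, but strain, buffer and reagents can shift it. Then film fresh spores with nothing extra, with that EGTA dose, with equimolar CaCl2, and with both. If matched calcium brings back some transitions yet does not stimulate alone, you have support for a distinct low-level need. If it increases or hastens transitions alone, that dose is not diagnostic.

Describe a cofactor as the likely explanation only, because EGTA captures other metals and nobody has identified the target. Likewise, don't call the spores in your first chamber calcium-independent.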